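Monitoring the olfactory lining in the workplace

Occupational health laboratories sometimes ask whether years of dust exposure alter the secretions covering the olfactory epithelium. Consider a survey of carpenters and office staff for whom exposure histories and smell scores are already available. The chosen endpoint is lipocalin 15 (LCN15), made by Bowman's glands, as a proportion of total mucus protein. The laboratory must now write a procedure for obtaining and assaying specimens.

The preferred specimen is a small saline lavage taken with the head inverted. Endoscopic placement of a sponge in the olfactory cleft appears more rigorous, but seeing where a sponge sits does not reveal the source of its contents. Nor does a high protein reading. Although lavage is much more dilute, it contains roughly an order of magnitude more LCN15 relative to protein. The likely, though unproven, reason is that saline settles over scattered olfactory patches deep in the cleft, while a sponge takes up largely respiratory secretion.

To collect the specimen, position the worker on their knees, face down, with the forehead touching the floor. Deliver 1 mL of saline at 37°C into one nostril. After a full minute, ask the worker to rise, and let the liquid run into a tube. Transfer it immediately to liquid nitrogen and then to −80°C storage. Keep to both the posture and the volume, since upright or copious irrigation may sample other surfaces. Collect respiratory mucus as well, using a sponge left in the nostril for ten minutes.

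Assay total protein, dilute to about 2.5 µg/mL for ELISA, and refine this with a dilution series. Then make two calculations.

Normalized LCN15 = LCN15 concentration ÷ total protein concentration

Enrichment = normalized LCN15 in the specimen ÷ normalized LCN15 in respiratory mucus

The first removes saline dilution, and the second checks origin. A good lavage should be enriched some tens of times, and a poor value calls first for a review of posture. Compare workers of similar age, because normal aging can lower the endpoint by a third or more.

These expectations rest on little evidence and a single protein. Before adding another analyte, test both techniques in opposite nostrils and select by enrichment. Otherwise, reserve sponges for workers who cannot maintain the position and for measurements requiring undiluted mucus.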